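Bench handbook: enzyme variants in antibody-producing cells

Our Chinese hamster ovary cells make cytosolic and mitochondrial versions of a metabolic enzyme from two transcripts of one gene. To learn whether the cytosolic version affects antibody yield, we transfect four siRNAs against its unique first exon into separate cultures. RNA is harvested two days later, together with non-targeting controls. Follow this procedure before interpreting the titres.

1. Run qPCR for both transcripts with each siRNA. Despite lacking the target sequence, the mitochondrial transcript may climb or drop, depending on the siRNA.
2. Record cytosolic T and mitochondrial S as 2^(−ΔΔCt), plus T/S. Expect a skewed ratio, since S usually moves less than T.
3. Perform three independent transfections. Such shifts have been characterised in few systems, so confirm that yours recur beyond control noise.
4. Retain siRNAs that lower both T and T/S, and compare titres with all three values, because either transcript could affect yield.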